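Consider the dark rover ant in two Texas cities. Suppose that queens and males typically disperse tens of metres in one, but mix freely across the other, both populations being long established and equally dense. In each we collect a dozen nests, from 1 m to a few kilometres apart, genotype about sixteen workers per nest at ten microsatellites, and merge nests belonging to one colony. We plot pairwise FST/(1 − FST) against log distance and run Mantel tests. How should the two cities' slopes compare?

When dispersal is local, neighbouring colonies share ancestry, and FST/(1 − FST) rises roughly linearly with log distance. The slope varies inversely with density and the square of dispersal distance. Could our nests lie too close together to reveal this rise? That would require dispersal on a scale approaching that of our sampling, but a few kilometres is roughly a hundred times a typical move of tens of metres, so we cover the relevant range. With densities equal, we therefore expect a positive, though possibly shallow, slope and a positive Mantel correlation in the city with restricted dispersal. Where queens and males mix freely, both should be near zero.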